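A cell biologist would naturally assume that mutating a lipid-binding pocket tests lipid binding. In the scaffold TKS5, however, the customary pair of substitutions does two things. One removes lipid binding and barely affects recruitment to endosomes. The other removes association with a membrane protein and abolishes recruitment. Together they make lipids appear essential.

A similar trap awaits those who replace a protein's phosphorylation sites with alanine. Sites close to a binding motif probably form part of the surface that a partner grips. Changing several can weaken binding enough to impair function, and the failure is put down to missing phosphate.

In both cases, unintended damage swells the apparent importance of the intended target.

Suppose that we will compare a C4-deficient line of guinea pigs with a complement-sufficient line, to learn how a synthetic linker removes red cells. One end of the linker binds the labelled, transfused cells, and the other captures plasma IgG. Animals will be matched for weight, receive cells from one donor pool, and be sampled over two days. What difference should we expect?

Complement is the intended target here, as lipid binding and phosphorylation were above. The overlooked binding partner is plasma IgG, whose amount and composition may shift with inherited immune deficiency. Slower removal in the deficient line is therefore plausible whether or not complement does the removing, and would be easy to overinterpret. Its size cannot be predicted for this linker.

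The protein examples call for finer mutations, but here the partner can simply be injected. Give both lines one batch of polyclonal IgG before challenge, since selecting animals with equal totals leaves subclass uncontrolled. The mouse regimen for protein A is 1 mg intraperitoneally, 24 hours before cell transfer, and guinea pigs will need their own dose. Include linker and vehicle groups, with and without supplement, and check that IgG alone removes no cells. A gap caused by inadequate antibody should shrink, so reserve any claim about C4 for what remains.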